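Does weak staining mean that little protein is there? Cells can carry plenty of HIV envelope protein yet hardly bind an antibody against its receptor-binding site, because a nearby sugar chain is in the way. Antibodies directed elsewhere reveal the true abundance.

Lipid anchors can be overlooked too. They normally draw a protein into detergent, but aggregated proteins partly remain in water, probably with their anchors buried. Unfolding them first moves nearly everything into detergent. Each test depends on one feature being exposed.

Exercise.

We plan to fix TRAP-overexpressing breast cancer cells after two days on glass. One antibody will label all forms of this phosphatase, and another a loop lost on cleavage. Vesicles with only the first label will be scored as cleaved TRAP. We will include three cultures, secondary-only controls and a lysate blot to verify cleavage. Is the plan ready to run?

Solution. The scoring treats an undetected segment as an absent one, although obstruction gives the same result. The loop corresponds to the shielded site or buried anchor, and a fold or bound partner could supply the obstruction. Cleaved TRAP would be overcounted at the precursor's expense. The blot offers no protection: it unfolds the protein, as in the anchor test, but loses its location.

The plan needs another control, because loop-negative TRAP vesicles also appear in cells with no detectable cleavage, probably owing to hidden loops. Find parental or mock-transfected cells showing only precursor on a reducing blot. A cathepsin K inhibitor is no substitute, since cleavage persists under it. Stain and image these cells alongside the others with identical settings. If the mismatch remains, report protein lacking an accessible loop, which could be cleaved, masked or both.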